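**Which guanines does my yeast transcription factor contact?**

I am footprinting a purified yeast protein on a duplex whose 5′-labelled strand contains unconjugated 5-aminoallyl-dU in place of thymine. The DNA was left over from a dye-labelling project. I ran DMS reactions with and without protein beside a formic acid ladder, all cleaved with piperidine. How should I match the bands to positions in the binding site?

**Best answer**

Count each aminoallyl-dU (X) as a band, reading the ladder as A+G+X and the DMS lanes as G+X. Unlike thymine, X is cleaved in both reactions, so each one you overlook moves later DMS assignments one guanine toward the 3′ end. Anchor on a distinctive cluster, tell G from X using your sequence, and score protein protection only at G. Support for this behaviour is limited, so check uncertain bands against a thymine-containing copy, where they should vanish if they come from X.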